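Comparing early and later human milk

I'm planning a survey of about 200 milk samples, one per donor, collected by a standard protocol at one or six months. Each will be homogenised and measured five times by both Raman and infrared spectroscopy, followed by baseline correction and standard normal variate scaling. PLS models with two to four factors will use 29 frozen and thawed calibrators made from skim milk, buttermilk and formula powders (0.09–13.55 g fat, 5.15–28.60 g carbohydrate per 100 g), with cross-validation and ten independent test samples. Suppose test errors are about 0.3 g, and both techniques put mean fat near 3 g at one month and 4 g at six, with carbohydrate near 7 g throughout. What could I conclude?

Follow a fat globule from collection to measurement. While the milk waits, it rises and may stick to the container. Cooling partly crystallises its fat, and any freezing can damage its membrane and let lipase in. Creaming happens within minutes to hours, so an unmixed aliquot could be badly wrong, but you homogenise each sample before reading it. Lipolysis leaves the fatty acid chains in the sample, although it alters the ester band. To create your difference, handling would have to hide about a quarter of the fat in the one-month group alone. That is unlikely with a common protocol and comparable storage. Lactose, meanwhile, stays dissolved and changes little in cold milk.

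The molecules in your calibrators have had a different history, including drying, reconstitution and freezing, and their fat and protein composition differs from that of human milk. Both techniques share those calibrators, so their agreement cannot exclude a common bias, and the 0.3 g error applies directly to human milk only if the test samples were human milk. Still, the main lipid and sugar bands are shared, and your values lie within the calibration range. A mismatch should affect both ages similarly, shifting the absolute values or modestly rescaling the gap. It is unlikely to invent a 1 g difference between two sets of mature milk.

You could reasonably conclude that fat averages about 1 g per 100 g higher, or roughly a third, in your six-month samples, while total carbohydrate stays near 7 g. With about 100 donors per group and a rough between-donor standard deviation of 1 to 1.5 g, the standard error of the fat difference would be about 0.15 to 0.2 g, so it should be well resolved. This compares groups of donors and does not track change within each mother, and steady total carbohydrate could still conceal small shifts between lactose and oligosaccharides.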